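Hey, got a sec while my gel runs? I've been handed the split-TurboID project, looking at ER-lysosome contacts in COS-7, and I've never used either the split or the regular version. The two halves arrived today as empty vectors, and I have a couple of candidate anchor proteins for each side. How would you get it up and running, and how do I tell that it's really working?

I'd start by building a rapamycin-inducible pair as a positive control alongside your real constructs. Check the maps first, since the vectors may already carry FKBP and FRB. The standard split gives a small N-terminal fragment and a larger C-terminal one, and both must face the cytosol. Good anchors are Sec61β tagged at its N terminus and LAMP1 or TMEM192 tagged at the C terminus. Use flexible linkers of 10 to 15 residues, give the halves different tags such as V5 and HA, and clone both fragment assignments, because one often works much better.

Transfect modest amounts and stain each construct against an ER or lysosome marker. Drop any that mislocalize, and any pairs that cluster lysosomes or wrap them in ER, since the reconstituted enzyme can act as a tether.

About a day after transfection, add 50 µM biotin for 1, 4 and 16 hours, expecting around 4 to be useful. Stop with several cold PBS washes, lyse in RIPA, and blot with streptavidin-HRP, blocking in BSA because milk contains biotin. Include untransfected cells, each half alone, both without biotin, and the inducible pair with and without 100 nM rapamycin. Full-length TurboID labeled for 10 minutes checks your reagents and will probably be much brighter. Bands near 75 and 130 kDa in every lane are normal endogenous proteins.

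It's working when you get a ladder that needs both halves and biotin, and fluorescent streptavidin concentrates where lysosomes meet ER. Some spread is normal because labeled proteins diffuse. Then check a small pulldown for contact proteins such as VAPA, STARD3 or ORP1L, which should be favored over general residents when compared with full-length TurboID on each membrane.

If only the rapamycin condition works, try longer linkers or other anchors before settling for induced assembly, which can force contacts. Before proteomics, make low-expressing stable lines, and remember that COS-7 needs an African green monkey search database.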